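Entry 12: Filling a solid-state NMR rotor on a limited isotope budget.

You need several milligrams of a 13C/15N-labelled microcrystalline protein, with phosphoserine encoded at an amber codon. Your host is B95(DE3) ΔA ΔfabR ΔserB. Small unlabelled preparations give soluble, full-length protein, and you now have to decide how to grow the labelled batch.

The customary shortcut, moving dense cells into labelled minimal medium and expressing cool, can leave up to 90% of the product unphosphorylated. This host lacks release factor 1, so near-cognate tRNAs insert ordinary residues while yield stays high.

Instead, dilute a non-induced starter 1:100 into complete labelled medium, induce at OD600 0.6–0.8 and express at 37°C. Never concentrate the cells, and approach 25°C only for solubility. Expect roughly 80–90% phosphorylation at 37°C. Because evidence across sites is thin, run a Phos-tag gel beside unphosphorylated protein before packing the rotor.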